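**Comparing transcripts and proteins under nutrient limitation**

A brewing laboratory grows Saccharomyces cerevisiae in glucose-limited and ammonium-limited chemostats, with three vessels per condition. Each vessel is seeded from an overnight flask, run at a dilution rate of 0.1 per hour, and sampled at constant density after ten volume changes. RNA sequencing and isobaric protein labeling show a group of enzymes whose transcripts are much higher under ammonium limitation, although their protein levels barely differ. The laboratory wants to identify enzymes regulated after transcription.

Before comparing the two measurements, establish that they describe the same period of growth. In batch cultures harvested one or two doublings after a stationary inoculum, they may not. The reference culture can inherit large amounts of the proteins under study, concealing real induction in the other condition.

In a chemostat, the fraction of original material remaining after n volume changes is exp(−n). Ten changes leave less than 0.005%, the equivalent of about fourteen doublings. The sampled proteins were therefore made in the vessels, and the usual direct comparison is appropriate. Equal growth rates also mean that both conditions dilute their proteins equally fast.

First, normalize the RNA and protein data separately and confirm agreement among replicate vessels. Retain genes with adequate read counts and several unique peptides, since shared peptides can blur differences between related yeast enzymes.

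Second, calculate log2 ratios between the two limitations, with confidence intervals, treating each vessel as one replicate.

Third, allow for the tendency of isobaric labeling to compress ratios. Standardize each set of log ratios by subtracting its mean and dividing by its standard deviation.

Fourth, plot the standardized protein values against the RNA values and fit the overall trend. Select genes that fall below it by more than their measurement uncertainty allows, correcting for multiple testing. A protein's failure to reach significance is insufficient evidence by itself.

Fifth, verify the selected proteins with an independent assay, such as targeted mass spectrometry.

Finally, determine the mechanism. Polysome or ribosome profiling tests whether the additional transcripts are translated, and a switch to isotopically labeled feed reveals whether a protein disappears faster than washout alone predicts.

A verified mismatch in these cultures is properly read as evidence of post-transcriptional regulation. The laboratory can report it as such, leaving the choice between translation and degradation to the final experiments.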